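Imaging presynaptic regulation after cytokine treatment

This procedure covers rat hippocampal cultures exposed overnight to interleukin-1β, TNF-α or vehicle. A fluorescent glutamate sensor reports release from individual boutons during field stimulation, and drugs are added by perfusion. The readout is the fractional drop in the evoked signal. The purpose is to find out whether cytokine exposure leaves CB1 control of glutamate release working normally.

A quick verdict of "CB1 unaffected" from WIN55,212-2 (WIN) could overlook weakened responses to the natural agonist. This happens to excitatory currents in rat hippocampal cultures given at least one form of HIV Tat, although not every lab sees the same pattern. Whether cytokines do it is an open question, so test your own dishes.

1. Find half-maximal WIN and 2-AG concentrations in vehicle cultures, starting near 8 nM and 0.4 µM. Those values come from current recordings and may need adjusting for imaging.

2. Apply those concentrations, and 1 µM THC, to separate treated and vehicle sister coverslips, all at 0.1 Hz. Avoid saturating 2-AG, which can mask a loss of potency.

3. Compare the three responses. Normal WIN with weaker 2-AG or THC needs confirming with full curves. If all three agree, WIN is not covering up a deficit.

4. If only 2-AG weakens, retest at 0.2 µM after 24 hours of 1 µM JZL184 in both groups. This inhibits monoacylglycerol lipase, so recovery suggests faster breakdown.

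5. Score a cytokine as sparing CB1 only when all three responses are normal.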